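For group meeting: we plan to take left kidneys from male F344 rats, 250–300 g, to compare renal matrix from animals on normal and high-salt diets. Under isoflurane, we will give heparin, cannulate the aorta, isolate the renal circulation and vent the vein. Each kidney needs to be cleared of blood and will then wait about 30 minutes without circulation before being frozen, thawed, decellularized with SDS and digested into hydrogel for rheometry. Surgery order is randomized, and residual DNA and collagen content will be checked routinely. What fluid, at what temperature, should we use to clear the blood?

What we need from these kidneys is their matrix, so the flush should be judged by how well it removes blood and leaves that matrix alone. Thirty minutes without circulation would make us consider a cold preservation solution if we wanted living tubules or a transplantable organ. Here we will freeze, thaw and dissolve the cells with SDS, so protecting their ATP and limiting their swelling buys us very little. A viscous, starch-containing solution would also be harder to flush through and wash out.

Could the wait damage the matrix itself? Ischaemic cells can release proteases, but half an hour is short for appreciable loss of crosslinked collagen, particularly beside the detergent treatment and deliberate digestion that follow. We are measuring the rheology of a reconstituted gel, with no labile signalling endpoint to preserve. Randomized surgery order should also keep small handling differences from lining up with diet, so we see no reason to add inhibitors.

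Temperature matters mainly for washout. Ice-cold fluid is more viscous and can constrict vessels, while holding the line at 37 °C adds equipment and keeps the tissue warm for no benefit. Room temperature gives easy flow and some cooling. The rats will already be heparinized and the vein vented, which takes care of clotting and outflow.

We also wondered whether the high-salt group needs a different fluid. Those animals still regulate plasma osmolality closely, so the same isotonic solution suits both groups. Any vascular changes might slow clearing somewhat, but we will see that as we flush. Water or detergent at this stage would lyse red cells in place, whereas an isotonic buffer carries them out intact.

We will use ordinary PBS at room temperature, flushing until the kidney is evenly pale and the venous effluent runs clear, and then proceed to freezing as planned. We are confident that this is sufficient for the comparison, and the protocol needs nothing added.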